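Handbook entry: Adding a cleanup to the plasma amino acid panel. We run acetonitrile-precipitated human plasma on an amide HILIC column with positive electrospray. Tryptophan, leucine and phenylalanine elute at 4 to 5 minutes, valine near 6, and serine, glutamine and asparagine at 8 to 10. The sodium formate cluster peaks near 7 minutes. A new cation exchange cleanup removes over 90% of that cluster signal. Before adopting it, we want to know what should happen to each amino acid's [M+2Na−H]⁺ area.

Serine, glutamine and asparagine elute just after sodium, so their adduct areas may well rise. Adduct area is roughly proportional to recovery × ionization efficiency × adduct fraction. Expecting every adduct to shrink considers only the last term. Sodium's broad band also suppresses ionization, and relieving that can outweigh the lower fraction while enough sodium remains to form adducts.

1. Trace m/z 226.95, because predictions depend on where the band and its tail lie.
2. Predict increases for the three late, polar amino acids, decreases for the three earliest, least polar ones, and possibly no change for valine. Evidence is limited and cannot separate polarity from retention, so measure the changes.
3. Precipitate 100 µL of plasma with 300 µL of cold acetonitrile. Prepare matched, precipitated-only extracts as the reference.
4. Pass the supernatant through a conditioned 30 mg mixed-mode strong cation exchanger. Keep the flow-through, which contains unretained metabolites.
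5. Elute with 500 µL of methanol, then 500 µL of 1:1 methanol and water, both containing 0.0125% ammonium hydroxide. Concentrated ammonium buffer would release the sodium.
6. Combine all three fractions, dry them and reconstitute in 100 µL of 90% acetonitrile.
7. Compare absolute protonated and adduct areas separately against the reference, because a ratio hides cases where both rise.
8. Infuse labelled analytes after the column while injecting each extract type and a solvent blank. Plot 100 × (extract signal / blank signal) − 100 against time for each ion. Negative values show suppression, and comparing extracts at each retention time shows which effect dominates.
9. Spike eight levels and require at least five within ±15% of nominal, because adduct responses can saturate.
10. Run an extraction blank, since cartridge plasticizers may suppress early peaks. Check recovery before adding choline, thiamine or arginine to the panel, since the cartridge retains them.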